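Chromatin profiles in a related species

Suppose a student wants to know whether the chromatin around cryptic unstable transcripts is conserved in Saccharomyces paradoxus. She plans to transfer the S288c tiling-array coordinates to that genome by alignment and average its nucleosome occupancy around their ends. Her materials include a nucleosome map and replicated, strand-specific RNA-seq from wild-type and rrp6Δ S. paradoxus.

A quick average could suggest a conserved 3′ dip, although cryptic transcripts called from RNA-seq lack a distinct one in both species. In S288c, the catalogue's dip comes chiefly from the fifth of entries that RNA-seq does not recover, and transferred coordinates may bring that distortion along.

The student should call regions elevated roughly twofold or more in her mutant, confirm entries overlapping a call by at least 25% of either length, and profile confirmed and unconfirmed entries separately. She should judge conservation from the confirmed set and treat a dip concentrated in the other as questionable.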